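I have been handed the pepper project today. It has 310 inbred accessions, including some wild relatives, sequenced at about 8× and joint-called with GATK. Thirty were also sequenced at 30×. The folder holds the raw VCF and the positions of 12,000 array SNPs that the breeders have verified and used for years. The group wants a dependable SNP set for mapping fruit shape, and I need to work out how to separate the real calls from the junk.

These markers were verified by probe hybridization, whereas our annotations come from aligned short reads. A real SNP beside a repeat could therefore look terrible in our VCF. If I give variant quality score recalibration (VQSR) the whole list, it learns that terrible is acceptable. Worse, the 99.9% tranche can drop only about twelve truth sites, so its cutoff will sink to keep the other bad ones and let artifacts through.

So my first job is cleaning the list. I'll extract the marker records from our raw calls, inspect their distributions, remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3, and count what remains. The survivors become both training and truth, with prior 13. Then I'll recalibrate the raw VCF on DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, and apply 99.9%.

Support for this is limited, so I'll also run plain hard filtering and uncleaned VQSR. After dropping SNPs common to all three, I'll see whose remainder best reproduces the deep samples' clusters and linkage disequilibrium decay.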